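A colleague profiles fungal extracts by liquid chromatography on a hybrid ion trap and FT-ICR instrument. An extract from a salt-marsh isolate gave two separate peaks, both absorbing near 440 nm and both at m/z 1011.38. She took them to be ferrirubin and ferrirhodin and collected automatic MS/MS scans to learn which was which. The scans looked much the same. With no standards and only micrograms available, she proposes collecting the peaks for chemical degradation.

Cis and trans anhydromevalonyl ferrichromes fragment similarly while they hold iron, but quite differently as protonated free ligands. Separating them on a column does not change this. Her scans all came from ferric ions, so she should repeat the measurement without the metal before sacrificing material to degradation.

1. Collect each peak separately, because retention times will change once the iron is gone. Evaporate the organic solvent and take up each fraction in water.

2. Incubate part of each with excess 8-hydroxyquinoline for 30 minutes at 60 °C. Hold the remainder back, as this recipe was designed for milligram amounts. Wash five times with chloroform and pass the aqueous phase through a C18 desalting step.

3. Reinject in positive electrospray mode and look for a decrease of 52.91 Da. Target m/z 958.47 explicitly so that the software does not choose a metal adduct.

4. Fragment in the trap at around 35% normalized collision energy, adding scans at neighboring energies to check consistency. Detect in the ICR cell with a resolving power of about 100,000 at m/z 828.

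5. Assign ferrirubin, the trans isomer, to a fraction whose ligand readily ejects internal hydroxyornithine (130.074 Da) without losing any acyl group. Its crowded spectrum should contain a large 828.399, along with 716.35 and smaller signals at 759.39 and 629.31.

6. Assign ferrirhodin, the cis isomer, to a fraction whose ligand chiefly drops acyl units of 112.052 Da, leaving 846.42, 734.37 and 622.32.

7. Subtract any 828 fragment from the measured precursor. A difference of 130.063 Da represents acyl plus water, a minor cis pathway only 0.011 Da from the trans marker.

She should label both identities as assigned by MS/MS. The supporting evidence is narrow and does not cover molecules with mixed geometry, so she will need to obtain standards if either pattern falls between the two.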